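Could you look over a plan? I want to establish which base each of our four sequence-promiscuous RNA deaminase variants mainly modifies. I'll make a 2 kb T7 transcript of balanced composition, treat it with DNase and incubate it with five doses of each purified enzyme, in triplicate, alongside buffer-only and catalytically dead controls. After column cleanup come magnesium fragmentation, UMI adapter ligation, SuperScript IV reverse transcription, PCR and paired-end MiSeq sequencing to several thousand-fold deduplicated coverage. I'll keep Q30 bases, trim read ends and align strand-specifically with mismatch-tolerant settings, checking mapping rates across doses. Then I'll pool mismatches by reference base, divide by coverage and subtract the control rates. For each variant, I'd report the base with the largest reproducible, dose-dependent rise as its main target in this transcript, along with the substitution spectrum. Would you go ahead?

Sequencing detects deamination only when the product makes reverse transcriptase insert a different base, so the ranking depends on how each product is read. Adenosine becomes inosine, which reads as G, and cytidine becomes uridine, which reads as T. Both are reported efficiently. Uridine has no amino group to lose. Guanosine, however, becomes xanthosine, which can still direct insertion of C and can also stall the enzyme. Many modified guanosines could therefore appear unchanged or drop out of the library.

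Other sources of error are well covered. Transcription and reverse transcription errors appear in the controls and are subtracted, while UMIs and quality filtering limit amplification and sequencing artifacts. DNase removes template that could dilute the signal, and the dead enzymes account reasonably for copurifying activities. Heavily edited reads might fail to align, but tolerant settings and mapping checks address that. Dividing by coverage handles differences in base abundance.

What would have to be true for the pooled rates to name the wrong base? For xanthosine to matter, a variant would have to attack mainly G. The familiar RNA deaminases act on A or C, and guanosine's amino group sits at a different ring position. An enzyme derived from a guanine deaminase, or selected for that chemistry, would justify a separate assay. Sequence promiscuity only means tolerance of different neighbours, and gives no reason to expect it.

Pooling could also mislead if mismatches appeared beside the modified base. That is a risk in direct RNA nanopore sequencing, where several nucleotides shape the signal together and modifications are inferred from base-calling errors. Here the RNA is copied to cDNA and read on a MiSeq, so an edit gives A-to-G or C-to-T at the edited position itself, against a low background measured by the controls.

Go ahead as planned. Report the base with the largest reproducible, dose-dependent rise as each variant's main target in this transcript, together with its substitution spectrum.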